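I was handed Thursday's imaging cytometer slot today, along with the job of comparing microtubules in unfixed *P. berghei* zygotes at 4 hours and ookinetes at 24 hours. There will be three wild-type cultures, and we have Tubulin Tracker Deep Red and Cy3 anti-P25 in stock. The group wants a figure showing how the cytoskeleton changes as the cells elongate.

My instinct says ookinetes will be brighter, but that is probably backwards: intact zygotes take up this dye, while mature ookinetes hardly do. I'll give the 24-hour cells 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, then stain. The zygotes can go straight into dye.

Reports from other labs conflict, so I'll leave some ookinetes untreated and see whether treatment really uncovers the peripheral array. Only some will light up, and I'll count them within a P25 and shape gate. My figure will compare patterns, since darkness could just mean exclusion.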